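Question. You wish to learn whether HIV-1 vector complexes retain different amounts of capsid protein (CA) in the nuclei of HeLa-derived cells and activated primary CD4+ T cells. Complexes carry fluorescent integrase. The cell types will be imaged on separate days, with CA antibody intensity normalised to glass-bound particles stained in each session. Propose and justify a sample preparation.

Model answer. Drift between imaging days is an obvious concern, but normalising within sessions handles it. The harder problem is comparing binding across surroundings that may conceal a target unequally. Whichever group conceals more will seem to contain less. In fixed fly larvae, the protein Basigin stains in neurons but not in epidermis that also contains it, possibly because fixation masks it there.

Nuclear CA is hidden by host CPSF6, and is harder to uncover in T cells. Methanol alone, or displacement of CPSF6 with PF74 alone, suffices in HeLa-derived cells, so either treatment by itself would falsely suggest greater uncoating in T cells.

The T cells require both. I would give 15 µM PF74 for 2 hours at 37°C, fix in 4% formaldehyde for 15 minutes, wash, and extract in ice-cold methanol for 10 minutes. In each cell type, I would pilot the treatments singly and together, select the shortest effective pulse, and compare nuclear spot counts with DMSO controls. Since PF74 can displace complexes and open capsids, I would measure location, integrity and DNA exposure in separate samples without it.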